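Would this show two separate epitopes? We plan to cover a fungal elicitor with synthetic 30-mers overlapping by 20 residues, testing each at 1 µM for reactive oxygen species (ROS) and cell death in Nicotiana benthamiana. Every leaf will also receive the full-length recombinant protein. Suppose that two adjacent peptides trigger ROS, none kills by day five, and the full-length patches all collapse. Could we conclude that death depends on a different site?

The usual objection would be unresponsive plants, but collapse of the full-length patch on each leaf would dispose of that.

The harder problem is that your positive and your negatives are different kinds of molecule. When a stretch of protein is made on its own, it loses its physical surroundings as well as the neighbouring sequence. It may then support only some of its normal effects, probably because it is shorter-lived or differently shaped. One site can thus look like two.

Your ROS-positive peptides might contain the entire death epitope, and you would go searching for a second that doesn't exist. The evidence comes from a single elicitor family, but there a free peptide can trigger ROS without visible death while the same segment kills at 1 µM as a fusion. Your result would therefore not establish separate sites.

Use the peptides to locate the ROS core, then change format for death. Express the core, a version with four native residues on each side, and stepwise truncations behind His-tagged maltose-binding protein (MBP). Leave the carrier on, and test at equal molarity well above the full-length half-maximal dose, with MBP alone and the full-length fusion on each leaf. If a short fusion kills, scan it with alanine substitutions, using fusions for death and peptides for ROS. Largely shared essential residues would support one epitope. Confirm that by checking that the inactivating substitutions abolish both responses in the whole protein.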